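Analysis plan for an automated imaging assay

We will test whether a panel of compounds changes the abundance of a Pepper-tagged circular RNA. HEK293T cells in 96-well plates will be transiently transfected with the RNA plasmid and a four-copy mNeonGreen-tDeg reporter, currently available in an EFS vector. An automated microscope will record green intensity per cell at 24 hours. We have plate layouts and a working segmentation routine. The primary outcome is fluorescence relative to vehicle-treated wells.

Reporter expression will be fixed before any compound is scored. Normalizing to vehicle is insufficient if much of the fluorescence is independent of the RNA. At twofold activation, even complete loss of the RNA would only halve the signal. We anticipate about that activation from EFS, which can apparently supply reporter faster than these cells degrade it.

Promoter comparison. UbC will be the leading candidate, tested beside miniCMV and EFS. We expect nearly dark controls and roughly tenfold activation from UbC, and roughly sixfold from miniCMV, whose lower expression limits signal. A reduced EFS dose will be accepted only if it passes the same tests.

Measurement. Each construct will be imaged with and without Pepper at 24 hours, with comparable aptamer expression and identical exposure. Cells will be identified independently of green fluorescence so that dark cells are counted. Untransfected wells will define autofluorescence.

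Selection. Activation will equal mean cellular fluorescence with Pepper divided by that without Pepper. We will report it both before and after autofluorescence subtraction, which raises it. We will adopt the construct with the highest ratio among those with nearly dark controls and usable signal.

Degradation check. Relative to an untagged reporter with the same promoter, we expect about a 90% reduction, partly reversed by MG132. If a verified construct glows without Pepper, we will compare transcript levels by qRT-PCR and move to a weaker promoter.

Contingencies. Inadequate signal will be addressed with a twelve-unit split-GFP reporter. An N-terminal nuclear localization signal will be added if we pursue a nuclear target. Either change will trigger a repeat of the paired measurement.

Limitations. The anticipated ratios derive from limited cytometry evidence, and saturation of degradation is inferred. Our imaging values may differ, so the pilot plate will determine the choice and will be repeated if the readout time changes.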